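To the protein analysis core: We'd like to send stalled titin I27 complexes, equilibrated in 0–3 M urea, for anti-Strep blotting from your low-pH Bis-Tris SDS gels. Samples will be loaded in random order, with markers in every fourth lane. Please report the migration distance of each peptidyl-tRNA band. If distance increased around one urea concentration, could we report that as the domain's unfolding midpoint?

Reply: A smiling gel is the usual worry with distances, but your randomised loading and repeated markers would expose it.

Our reservation is that you would measure a two-part molecule and credit any change to one part. When a pretreatment alters how a conjugate runs, either partner may be responsible, and a smooth curve doesn't tell you which. Your band contains tRNA as well as I27, so you could publish a convincing midpoint that says nothing about the domain.

Peptidyl-tRNA can gain mobility on these gels after intermediate urea, in spite of SDS, and the gain disappears once the tRNA is digested. Why is unknown; the evidence covers one protein system, but probably applies more widely. We therefore couldn't call your shift unfolding, or cleavage.

Please send a second portion of each sample, treated with RNase A after equilibration, which should run at a uniform height. For the midpoint, use a single buried cysteine outside the tunnel, bearing in mind that I27 may need a destabilising mutation to unfold below the roughly 3 M urea at which ribosomes dissociate. Equilibrate for at least two hours at 10 °C, label with 2 mM PEG-maleimide for ten minutes, and quench with excess DTT. We'll locate the bands in each lane and report the labelled fraction from their intensities.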